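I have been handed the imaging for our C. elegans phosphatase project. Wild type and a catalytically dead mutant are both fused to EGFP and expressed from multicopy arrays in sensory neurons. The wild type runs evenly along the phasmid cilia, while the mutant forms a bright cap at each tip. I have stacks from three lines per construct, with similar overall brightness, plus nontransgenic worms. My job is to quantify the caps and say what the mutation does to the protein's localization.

What do these images establish? So far, only that this overproduced EGFP fusion collects at tips. EGFP self-associates weakly, which could hold a fusion wherever it becomes concentrated. If the active enzyme limits its own delivery, it might never reach that concentration, and the same tag would trap only the mutant.

Equal overall brightness doesn't give me equal concentration inside a tip. My three lines all share EGFP, as would another allele or fixed worms, and nontransgenic animals only show background. Above all, I need a different tag.

1. I will rebuild both proteins with an unrelated monomeric tag, such as mCherry, keeping the promoter, linker and fusion position.
2. I will compare all four constructs at similar expression, in several lines each, and check that the red wild type rescues the null.
3. I will plot intensity from base to tip and calculate (tip − background)/(shaft − background) from mean intensities. A value near one means no enrichment. Does the mutant exceed wild type under both tags, beyond the variation between lines?
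4. I will image an intraflagellar transport marker in a second color to see whether the machinery piles up, and use kymographs to see whether the mutant travels with it.
5. If the caps survive the swap, I can investigate delivery, retention and retrieval. If they vanish, I will report a likely tag artifact and keep them out of our model.

Red proteins can mislocalize too, so disagreement alone won't tell me which tag is faithful. I would settle it with monomerized GFP, a small epitope or antibody staining of the untagged mutant, ideally at native expression.

The evidence for this artifact is thin. Its frequency is unknown, and self-association is only a proposed cause. Still, the whole phenotype is at stake, so the cloning comes first.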